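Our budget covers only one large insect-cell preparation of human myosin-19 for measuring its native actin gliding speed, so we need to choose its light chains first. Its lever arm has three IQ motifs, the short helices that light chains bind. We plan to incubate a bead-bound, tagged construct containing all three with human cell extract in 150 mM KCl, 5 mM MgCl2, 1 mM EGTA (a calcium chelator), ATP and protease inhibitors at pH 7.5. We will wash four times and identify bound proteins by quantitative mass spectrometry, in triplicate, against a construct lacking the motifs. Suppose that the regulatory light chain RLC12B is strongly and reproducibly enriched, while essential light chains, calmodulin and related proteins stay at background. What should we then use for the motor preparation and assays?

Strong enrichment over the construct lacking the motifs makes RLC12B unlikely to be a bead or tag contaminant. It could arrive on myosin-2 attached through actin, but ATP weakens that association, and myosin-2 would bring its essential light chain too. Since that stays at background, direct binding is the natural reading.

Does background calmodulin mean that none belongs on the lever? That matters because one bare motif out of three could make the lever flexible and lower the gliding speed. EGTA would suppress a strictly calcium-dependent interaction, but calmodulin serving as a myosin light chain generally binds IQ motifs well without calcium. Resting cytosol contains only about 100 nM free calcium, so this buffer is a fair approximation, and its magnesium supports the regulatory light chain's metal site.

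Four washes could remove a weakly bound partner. How completely could it disappear? If a chain had a bound half-life of thirty seconds, ten minutes of washing would leave about a millionth, although continual rebinding might keep its site full in a cell. RLC12B could meanwhile remain on just one motif and still be strongly enriched. I therefore cannot assign it all three, or exclude the commonest IQ partner.

Argument takes me no further than that possibility. What has been found experimentally for myosin-19, though the evidence is limited, is that calmodulin goes missing from EGTA pulldowns even though it apparently fills two of the three sites. Without added calmodulin the motor glides slowly, and surplus regulatory chain blunts the rescue, probably through competition.

For your single preparation, I would coexpress RLC12B and calmodulin with the motor, then supplement only calmodulin in the purification and calcium-free assay buffers. Use a small aliquot to compare gliding across 0–10 µM calmodulin, expecting speed to rise and level off, and adopt a saturating concentration. I am fairly confident this gives a fully working lever, although speed alone cannot prove native composition.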